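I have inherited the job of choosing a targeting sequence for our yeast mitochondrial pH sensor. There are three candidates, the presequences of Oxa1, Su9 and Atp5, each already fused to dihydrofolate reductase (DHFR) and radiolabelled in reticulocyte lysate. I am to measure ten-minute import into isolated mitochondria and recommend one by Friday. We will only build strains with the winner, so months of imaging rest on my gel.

I should rank the candidates straight from their lysates, with no precipitation or denaturation. Ammonium sulfate followed by 8 M urea would seem to level the field by unfolding DHFR. However, it tends to raise import with weak Atp5 and lower it with strong Oxa1 and Su9, so I could pick the wrong winner. Strong presequences probably recruit lysate targeting factors that the treatment removes. Oxa1 binds the co-chaperone TOMM34, while the explanation for Su9 is less settled.

First, I will put about 50 µg of mitochondria with intact Tom70 in each tube, since TOMM34 acts partly through that receptor. They get ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Each construct also needs a tube without membrane potential, because folded DHFR can withstand protease without entering.

Next, I will add undiluted lysate to 1% by volume and mix immediately. It has to go in last, as Oxa1-DHFR can clump within minutes in warm buffer alone. Ten minutes later, I will dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Then I will digest with 100 µg/ml proteinase K for 30 minutes on ice, inhibit the protease, and run the recovered mitochondria beside a known fraction of each input.

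For the ranking, I will calculate efficiency as (protected mature signal ÷ total input precursor signal) × (methionines in precursor ÷ methionines in mature protein), after subtracting the control. If a construct imports poorly, I will spin diluted precursor without mitochondria at 30,000g for 15 minutes to look for aggregates.

Finally, the evidence on urea covers only a few DHFR fusions, so I will run a denatured portion of each translation to see its effect myself. Our sensor is a different passenger, and I will confirm its localisation in cells before we commit.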